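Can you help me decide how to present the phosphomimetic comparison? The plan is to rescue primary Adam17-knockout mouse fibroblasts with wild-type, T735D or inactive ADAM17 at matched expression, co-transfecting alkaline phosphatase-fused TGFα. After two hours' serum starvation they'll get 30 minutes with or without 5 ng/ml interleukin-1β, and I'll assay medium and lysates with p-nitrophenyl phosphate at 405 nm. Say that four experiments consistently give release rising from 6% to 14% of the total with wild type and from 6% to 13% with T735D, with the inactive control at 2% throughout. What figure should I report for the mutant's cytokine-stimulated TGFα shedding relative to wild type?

Let's put the numbers side by side. Wild type goes from 6% to 14%, so the cytokine adds 8 percentage points. T735D goes from 6% to 13%, so it adds 7. The inactive control stays at 2%, and that background cancels when we take each difference.

Could something be running out and forcing both constructs to the same ceiling? We have released at most 14% of the reporter, leaving 86% with the cells. Some of that is intracellular, but the accessible pool would have to be only about a seventh of the total, with little replenishment, for it to be exhausted. Nothing here points to that, and a modest response over 30 minutes is well suited to comparing activities.

Could the colour reaction saturate? The lysate holds roughly six times the activity of the stimulated medium and sixteen times that of the basal medium, so it would leave the linear range first and inflate the percentages. With millimolar p-nitrophenyl phosphate, an absorbance of 1 represents only roughly 50 to 100 micromolar product, so ordinary on-scale readings consume little substrate. At matched expression, any modest compression would also affect both constructs similarly.

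We should therefore report the mutant's IL-1β-stimulated increment as 7/8, or about 88% of wild type, which is reasonably described as roughly 90%. We can calculate that ratio within each of the four experiments and give its mean and interval alongside the raw percentages. The alternative, 11/12 or 92%, describes total ADAM17-dependent release with cytokine present and includes basal shedding, so it answers a slightly different question. Our reading is that T735D has normal basal activity and responds to IL-1β nearly as well as wild type, with no sign of constitutive activation.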